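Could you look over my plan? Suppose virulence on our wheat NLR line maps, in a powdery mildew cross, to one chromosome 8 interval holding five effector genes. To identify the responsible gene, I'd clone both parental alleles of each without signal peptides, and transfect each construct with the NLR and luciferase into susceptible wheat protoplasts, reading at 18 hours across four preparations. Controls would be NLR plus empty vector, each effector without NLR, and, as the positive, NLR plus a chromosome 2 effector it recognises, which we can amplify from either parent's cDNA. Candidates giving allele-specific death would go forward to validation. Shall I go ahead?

Between the two constructs for each candidate, only the parental sequence changes, so a luciferase drop that requires the NLR should report recognition. The effector-only wells cover toxicity, and four preparations should keep one poor transfection from misleading me. If the avirulent parent makes a recognised chromosome 8 protein, this design could find it.

But I also need to compare those wells with the infections that produced the map. A protoplast receives one effector, whereas the fungus delivers its whole repertoire, apparently including the chromosome 2 positive control. That effector is recognised, and it can be amplified from either parent's cDNA. So the virulent parent expresses something that should trigger this NLR, yet it grows. Merely lacking a second recognised effector on chromosome 8 would not explain that.

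Could the virulent parent's chromosome 2 copy be altered, or too weakly expressed? Either parent evidently supplies a working positive, and if an expression difference at that gene decided the outcome, I would expect linkage to chromosome 2. A chromosome 8 regulator of its expression remains possible, but with five effectors in the interval, my leading explanation is that one suppresses recognition or the ensuing response.

The planned wells cannot reveal that. A suppressor paired with the NLR has no response to suppress, so both alleles would resemble empty vector. All ten constructs could come back negative while the positive control worked perfectly.

I would therefore change the main comparison before starting. Transfect the NLR, the chromosome 2 effector and luciferase together with each candidate allele, against the same mixture with empty vector at equal total DNA. Look for restored luminescence, particularly with the virulent parent's allele. Keep the original pairings alongside, since they use the same constructs and still test direct recognition. If both alleles of a candidate rescue, compare its expression in the parents, because a strong promoter could erase a natural dosage difference. Take forward the gene whose rescue is specific to the virulent allele, or which rescues and is more highly expressed in that parent.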